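How fast does one DNA strand push another off its partner? If that partner is peptide nucleic acid, a synthetic mimic, all-DNA rules overestimate the speed roughly tenfold or more, probably in part because stronger pairs must break. A formula remembers the material it was fitted to, and predicts that material's behaviour for anything you give it.

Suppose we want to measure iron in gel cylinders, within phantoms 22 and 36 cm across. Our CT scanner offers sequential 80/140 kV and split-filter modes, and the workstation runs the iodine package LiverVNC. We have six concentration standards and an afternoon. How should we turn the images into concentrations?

Iodine is our DNA, iron our mimic, and the package's size correction our borrowed rate law. It shifts the ratio of low-energy to high-energy signal as iodine would require, so we should suspect a false concentration difference between the phantoms. The analogy cannot give its sign.

Calcium shows why. Its ratio rises with size in sequential scans and falls in split-filter scans. In an abdomen, the correction leaves calcium behind and reads about a fifth low in the first mode, but can saturate in either direction in the second.

So measure iron's trend. Scan the standards at both sizes in your chosen mode, and fit low-energy against high-energy HU. Turn off the iodine correction, enter each size's slope, and calibrate each separately. Subtracted standards should then match iron-free gel.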